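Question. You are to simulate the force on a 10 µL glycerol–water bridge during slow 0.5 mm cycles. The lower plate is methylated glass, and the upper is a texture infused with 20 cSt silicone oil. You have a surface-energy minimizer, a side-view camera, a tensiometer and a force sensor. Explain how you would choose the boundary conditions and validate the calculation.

Model answer. A boundary condition must describe a surface as it is during the experiment, and here a liquid path links a lubricant reservoir to a bare solid. Lubricant can follow that path, yet fail to form a continuous film on arrival. It then probably gathers into a ridge that resists motion of the contact line.

The glass is only partly wetted by this oil. Treating it as lubricated, or giving it its dry angles, would therefore underestimate its angle range and misrepresent the force loop.

The oiled glass actually sweeps about 30°, against 14° dry, with no advancing or receding plateau. Its radius hardly changes, because the infused end does almost all the sliding. I would therefore measure angle and radius at both plates throughout the cycle, and obtain the cloaked tension γ by pendant drop, expecting about 50 mN/m rather than 67.

I would include a small ridge at each plate and use γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og denotes oil–gas, od denotes oil–drop, and oil angles are measured through the oil. On the glass, I would estimate θog, about 35°, and solve for θod at every height, instead of setting both to zero. Finally I would compare the calculated force with the sensor. Because measured angles are inputs, agreement would show consistency without proving the ridge.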